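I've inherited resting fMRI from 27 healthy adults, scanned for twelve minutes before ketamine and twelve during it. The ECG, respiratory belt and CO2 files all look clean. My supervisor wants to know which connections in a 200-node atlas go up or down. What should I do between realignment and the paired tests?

Run spatial independent component analysis (ICA) on every scan and identify the noise components, checking FIX's labels both before and during infusion. This can decide your headline: ketamine connections tend to go up after tissue or physiological regression, but down after ICA. Clean recordings still miss localised artefacts that masquerade as coupling.

Take those components out alongside 24 motion parameters, cardiac and respiratory phase, heart rate, breathing volume and end-tidal CO2, all in one fit. Filter images and regressors alike with a 0.01 Hz high-pass.

For comparison, pair motion separately with physiology, tissue signals and ICA. Also make dummy regressors by phase-randomising the ICA and physiological series until each has |r| < 0.1 with its parent, and put them in the tissue model. If connections still mostly rise, extra regressors alone don't explain ICA's decreases.

Run your paired tests on atanh(r), with false discovery rate correction, for every variant. Show your supervisor the directions and overlap, which may be small. I'd put the combined result first, though that's a judgement, since ICA sometimes removes real signal.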